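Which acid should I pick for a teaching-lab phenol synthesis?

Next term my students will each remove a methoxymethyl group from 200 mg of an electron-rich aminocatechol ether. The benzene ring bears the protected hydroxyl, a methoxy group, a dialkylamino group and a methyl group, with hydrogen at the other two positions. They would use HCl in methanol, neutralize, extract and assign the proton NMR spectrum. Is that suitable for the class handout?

Yes, HCl in methanol suits this compound.

There is a related substrate for which I would answer differently. In an electron-rich bromoaminocatechol ether with bromine para to the protected hydroxyl and ortho to a dialkylamino group, that acid causes partial replacement of bromine by hydrogen and by chlorine. Proton NMR is a poor safeguard in that case, as the chloro and bromo products show matching aromatic splitting. That substrate is deprotected with acetyl bromide in methanol, which supplies HBr.

Your list of substituents settles the matter, because it includes no halogen. The ring is electron-rich, but it has no bromine to lose, so changing the acid would bring no benefit.

Have the students stir the ether in methanolic HCl until the starting material is gone, then neutralize with bicarbonate, extract, dry and concentrate. In their spectra, they should look for the disappearance of the protecting group's two singlets while the ring methoxy signal remains. Put the procedure in the handout as planned.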